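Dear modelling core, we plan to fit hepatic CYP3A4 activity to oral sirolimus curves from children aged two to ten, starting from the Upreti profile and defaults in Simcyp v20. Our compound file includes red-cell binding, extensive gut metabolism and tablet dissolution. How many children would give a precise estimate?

Before counting children, notice that two organs remove your drug and only one is being fitted. An error in the fixed part passes into the free part, however large the sample. In brain perfusion MRI, assuming that cerebrospinal fluid gives no signal similarly inflates blood flow in adjacent tissue. If your gut activity is too low, your liver estimate will be precisely too high.

In v20, Upreti comes without intestinal ontogeny, whereas Salem comes with a maturing gut. Default Upreti can roughly double predicted oral tacrolimus AUC, an excess that Upreti in both organs may largely remove. Reports are limited and mixed, so for sirolimus this is a suspicion. Fit pilot data with maturing, flat and Upreti gut curves entered explicitly. If the estimates agree, size the study normally. Otherwise, seek intravenous information before recruiting more children.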